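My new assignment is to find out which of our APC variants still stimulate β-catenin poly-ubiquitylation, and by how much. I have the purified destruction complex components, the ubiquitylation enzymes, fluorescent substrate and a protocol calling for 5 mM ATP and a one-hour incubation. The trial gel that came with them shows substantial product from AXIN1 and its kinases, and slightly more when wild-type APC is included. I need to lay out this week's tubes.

If wild type barely beats AXIN1 alone, I will never spot a half-active variant. I need slower phosphorylation.

My instinct was to reserve CHIR-99021 for a negative control, but kinase-dead GSK3β should do that job. Against this much ATP, roughly 5 µM merely restrains GSK3, most noticeably where APC is missing. It belongs in every comparison tube, added before ATP. Stopping at 30 minutes should then give something like a sixfold APC effect.

Those settings are tentative, so I will pilot both references across 0 to 20 µM, balancing DMSO, at 15, 30 and 60 minutes. I want their widest ratio with the no-APC product still measurable and substrate to spare. New ATP or kinase levels mean piloting again.

My readout, f, will be β-catenin signal above the di-ubiquitylated band over the lane total. Three independent runs at one dose will give me [f(variant) − f(no APC)]/[f(wild type) − f(no APC)]. I will cross-check at an hour and by phosphodegron blot, and claim only biochemical tiers.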